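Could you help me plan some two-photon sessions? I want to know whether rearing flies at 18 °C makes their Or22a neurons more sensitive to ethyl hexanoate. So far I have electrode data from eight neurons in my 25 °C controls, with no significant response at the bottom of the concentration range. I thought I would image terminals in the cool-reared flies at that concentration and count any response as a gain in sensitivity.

Data like yours arise when an odor adds so few spikes that spontaneous fluctuations hide them. A glomerulus gathers dozens of these axons, so your controls may well show a calcium response at that same concentration.

First, estimate how large a rate increase, Δr, your confidence interval and dose-response curve allow. Divide by the standard deviation of firing rate across trials, then multiply by the square root of the labeled axon count. This gives best-case pooled detectability, before shared fluctuations and optical noise.

Next, image both rearing groups at concentrations spanning that point. Take whole-glomerulus ΔF/F, average presentations per animal, and look for a graded signal above solvent. There is too little evidence to promise a particular threshold shift.

Above all, obtain spike dose-response curves for both groups. Cool development can enlarge terminal calcium responses without detectably altering firing, probably through larger and more numerous synapses. If only imaging changes, examine synapse number, presynaptic inhibition and calcium regulation before claiming more sensitive receptors.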